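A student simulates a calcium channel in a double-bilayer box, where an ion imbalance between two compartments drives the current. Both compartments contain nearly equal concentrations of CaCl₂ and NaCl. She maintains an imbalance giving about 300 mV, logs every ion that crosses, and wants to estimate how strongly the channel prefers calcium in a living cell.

**How do her counts arise?** Calcium ions occupy the filter and knock one another through, while sodium rarely gets past. Strong driving plausibly weakens this block, however the voltage is generated.

**Can her ratio represent the cell?** She cannot assume so. Simulated selectivity can vanish by 200 mV, although evidence is limited and thresholds may vary.

**What should she do?** She should reduce the imbalance until the potential profile shows about 100 mV or less, run longer, and recount. She should compare ratios only at matched effective voltage.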